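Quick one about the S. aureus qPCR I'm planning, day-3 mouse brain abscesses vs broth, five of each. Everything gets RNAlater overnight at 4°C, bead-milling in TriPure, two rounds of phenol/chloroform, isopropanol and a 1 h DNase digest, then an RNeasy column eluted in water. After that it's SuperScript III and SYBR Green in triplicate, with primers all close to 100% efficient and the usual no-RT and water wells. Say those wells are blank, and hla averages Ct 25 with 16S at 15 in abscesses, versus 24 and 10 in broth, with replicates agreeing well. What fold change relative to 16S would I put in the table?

Brain extracts could carry more inhibitors than broth extracts, but repeated organic extraction, precipitation and a final column should leave little lipid, haem or phenol. Both targets are also measured in the same cDNA, so shared inhibition cancels. To erase the result, an inhibitor would have to delay 16S by four cycles more than hla, consistently across abscesses, which is implausible here.

Abscess RNA is also mostly mouse RNA. That dilutes both bacterial transcripts equally and can readily explain the later 16S signal. Ribosome content is a separate matter, since slowly growing bacteria may contain less 16S per cell. This would not cancel in a claim about transcripts per bacterium, but the requested quantity is explicitly relative to 16S.

The ΔCt is 25 − 15 = 10 in abscesses and 24 − 10 = 14 in broth, so ΔΔCt is −4 and the fold change is 2⁴. The table should show hla as 16-fold higher in abscesses than in broth, normalized to 16S rRNA, with the growth phase of the broth cultures stated.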